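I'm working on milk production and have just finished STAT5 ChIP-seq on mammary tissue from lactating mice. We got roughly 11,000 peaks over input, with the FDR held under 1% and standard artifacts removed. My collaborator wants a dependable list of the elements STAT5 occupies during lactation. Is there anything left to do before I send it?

Most people would send every significant peak, but that cutoff can leave a quarter or more in closed chromatin. Those calls are mainly distal and rarely hold up in independent assays.

Since STAT5 favors accessible DNA, I suggest this plan. Obtain DNase-sensitive regions from lactating mouse mammary gland or epithelial cells isolated from it. Closely related material is fine, but match the stage, because mammary chromatin changes through pregnancy. Narrow each peak to its highest-signal 250 bp, and send only those overlapping a sensitive region. Hold the others back as unconfirmed.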